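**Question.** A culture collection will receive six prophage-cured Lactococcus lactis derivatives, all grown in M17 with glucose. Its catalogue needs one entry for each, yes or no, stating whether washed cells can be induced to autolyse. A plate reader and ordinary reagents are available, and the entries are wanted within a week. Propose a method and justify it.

**Model answer.** Testing relatives in a single condition invites caution, since differences vanish when a test either demands too little or overwhelms every sample. In lactococci, plain buffer at 30 °C can give too little lysis to separate strains, and Triton X-100 can hide a gap that appears without it at 37 °C.

Such masking matters only if the answer depends on the gap. These derivatives may well differ in ways that detergent conceals, but a fast lyser and a slow one both earn a "yes".

The usual detergent assay therefore serves. Harvest three cultures of each at OD600 0.6, wash, and resuspend to about 0.7 in 50 mM potassium phosphate, pH 7.0, with 0.05% Triton X-100. Read every 15 minutes at 30 °C, and enter "yes" wherever turbidity falls clearly further than in that strain's heat-killed control.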